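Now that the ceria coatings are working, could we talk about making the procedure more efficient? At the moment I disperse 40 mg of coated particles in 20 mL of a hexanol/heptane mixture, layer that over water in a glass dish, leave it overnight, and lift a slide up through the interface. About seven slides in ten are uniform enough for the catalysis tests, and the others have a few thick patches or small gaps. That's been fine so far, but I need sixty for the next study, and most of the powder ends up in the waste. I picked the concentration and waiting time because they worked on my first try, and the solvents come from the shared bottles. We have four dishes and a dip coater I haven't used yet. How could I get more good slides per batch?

I'd start by using the dip coater and taking several slides from each film. One slide removes only a small part of what you've prepared, and a steady lift should reduce both gaps and folds. At your present yield, sixty good slides means about 86 attempts, or roughly eight nights with four dishes and three slides each.

1. Set aside your own solvent bottles, tightly capped, and fix the mixing ratio and sonication time. Hexanol is surface active and absorbs water, so changes in composition can alter the film.
2. Submerge the cleaned slides in a holder before layering, so they never pass down through the film. Cover the dishes to limit heptane loss, and keep them beside the coater.
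3. Start lifting at about 2 mm/min, and compare 1 and 5. Record the lift order. If later slides develop gaps, shrink the film area with a PTFE barrier as you lift, or allow recovery time.
4. Run 40, 20, 10 and 5 mg in your four dishes overnight, keeping the volume at 20 mL. Choose the lowest loading that still covers several slides, then try a smaller volume that fully covers the water.
5. At that loading, compare 2, 4 and 8 hours with overnight. If four hours is enough, you can run two batches a day.

Look at the film under low-angle light before lifting. Thick patches already present suggest aggregates, so sonicate and let the coarse material settle out before layering. Defects that appear only on the slide point to lifting, wetting or drying.

If thick patches persist, water entering the hexanol may be making particles clump and settle overnight. That depends on their coating, so compare dispersions in dry and water-saturated solvent overnight in glass vials. If only the wet one settles, try dried solvent and a shorter wait, checking coverage because settling may also help build your film.

To save more powder, try transferring the used upper phase onto fresh water if it hasn't clouded, since it probably holds most of your particles. If waste remains high, spread a little dispersion dropwise and compress it with a barrier. That uses far less, but takes more tuning.

Before making all sixty, check that three new slides match the old ones in the catalysis test, because equally uniform films can carry different amounts of ceria.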